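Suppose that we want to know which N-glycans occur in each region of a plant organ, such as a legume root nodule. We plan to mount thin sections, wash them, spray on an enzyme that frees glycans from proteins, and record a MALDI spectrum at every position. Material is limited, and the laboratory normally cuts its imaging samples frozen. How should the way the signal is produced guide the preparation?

A glycan appears at a pixel only if its protein stays in place, the enzyme reaches it, and the enzyme can cleave it under the conditions on the slide. Failure at any stage removes the signal, so an empty image does not show that the tissue lacks glycans.

The largest effect comes from preparing the tissue. Soybean nodules supply dozens of glycans when formalin-fixed and paraffin-embedded, yet no identifiable ones when sectioned fresh-frozen. Perhaps proteins that lack crosslinks rinse away, or perhaps dehydration hides their glycans from the enzyme. We therefore start from the preparation that yields a signal. Fix the intact organ, fresh or snap-frozen, in 10% formalin for 24 hours. Rinse, dehydrate, clear and embed it in paraffin at 60°C. Place 7 µm sections on conductive slides, then dewax and rehydrate them.

Fixation crosslinks proteins, so the next step is to open them up again. Steam the slides for 30 minutes in citraconic buffer at about pH 3.

Cleavage comes next. Plant glycans often bear core α1,3-fucose, which blocks PNGase F but not PNGase H+. The latter is most active near pH 2.6, so dry the slides in a desiccator without exchanging them into water, which presumably helps to preserve their acidity. Spray variant Dj at 105 U/mL and 25 µL/min for 15 passes, incubate for two hours at 37°C in a humid chamber, apply matrix and image. The two changes jointly give more compositions than PNGase F after water exchange, and roughly double the core-fucosylated ones.

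Finally, the frozen-versus-fixed outcome is not consistent among laboratories, and it could shift with species or organ. Digest matched sections of both kinds with a single batch of PNGase H+, adding one water-exchanged paraffin slide to assess that step. Count the on-tissue glycans and compare their locations. Commit the limited material to paraffin unless the frozen sections do as well on both measures.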